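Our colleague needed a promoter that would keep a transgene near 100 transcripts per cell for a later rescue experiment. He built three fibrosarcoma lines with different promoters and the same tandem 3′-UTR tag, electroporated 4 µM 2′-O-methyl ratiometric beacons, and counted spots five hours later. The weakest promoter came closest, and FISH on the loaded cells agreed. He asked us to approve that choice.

Approval should wait, because the rescue cells will contain no probe and may express less. At this dose, such beacons can increase their target's mRNA and protein, and FISH would count the added transcripts too. Whether this happens by five hours is uncertain. He should titrate from 0.05 to 5 µM against FISH, expecting detection to plateau near 0.4-0.8 µM. Separately, he should compare mRNA by quantitative RT-PCR and protein by flow cytometry with probe-free electroporated cells at 5 and 24 hours. He can then choose a promoter from counts at the lowest plateau dose that changes neither.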